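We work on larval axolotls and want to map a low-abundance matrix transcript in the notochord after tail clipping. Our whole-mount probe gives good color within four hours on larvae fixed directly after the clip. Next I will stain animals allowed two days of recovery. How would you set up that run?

Optimize on spare two-day animals. Once epidermis covers the cut, reagents may struggle to reach the notochord, so your four-hour procedure could give a false negative. Start from conditions used for healed Xenopus tails: digest with proteinase K for 15 minutes, wash for 10 minutes each time in PBS with 0.2% Tween, and allow around 24 hours in BM Purple with levamisole. These may not transfer to axolotl, so ease digestion if tissue frays and shorten development if sense controls darken. Before reporting absence, section unstained siblings and hybridize the slides.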